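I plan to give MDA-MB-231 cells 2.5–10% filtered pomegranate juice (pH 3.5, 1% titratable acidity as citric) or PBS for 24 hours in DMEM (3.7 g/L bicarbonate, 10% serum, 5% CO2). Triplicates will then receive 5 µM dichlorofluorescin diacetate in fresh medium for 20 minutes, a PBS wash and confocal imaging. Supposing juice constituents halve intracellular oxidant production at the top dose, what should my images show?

The first thing a cell meets is the acid, and I wonder whether that could dim the signal, since dichlorofluorescein fluoresces less at low pH. One percent citric acid is about 52 mM, so 10% juice adds roughly 16 milliequivalents of acid per litre against about 40 mM remaining bicarbonate. Once the released CO2 equilibrates, I estimate about 24 mM bicarbonate and a pH near 7.4, compared with roughly 7.6 in the control. After a brief dip on mixing, the cell spends its day at a physiological pH. It then receives the probe in fresh medium, so acidity is very unlikely to mimic a twofold change.

Over those hours, the cell also sees up to about 5 mM citrate, which binds calcium and magnesium, and polyphenols that can generate peroxide in DMEM. Some rounding or reduced cell number is possible at the top dose, so I would compare attached, intact cells individually. Any peroxide effect is already included in the supposed net halving of oxidant production.

Next the juice is removed, and I ask whether the cell could recover before measurement. Twenty minutes is short beside a 24-hour treatment, and retained constituents or altered enzyme levels should largely persist. The probe accumulates oxidised product during that interval, while the medium change also removes most coloured material that could absorb light. Leakage in PBS and laser-driven oxidation could blur the difference, but prompt imaging at low, identical exposure should keep both modest.

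I would expect diffuse green fluorescence in the PBS controls and visibly dimmer cells at 10% juice, with roughly half the background-subtracted intensity per cell. The lower doses will probably fall between them. Because background oxidation of the probe can compress the difference, I would not demand exactly 50%, and I would report it as reduced general oxidant-dependent fluorescence.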